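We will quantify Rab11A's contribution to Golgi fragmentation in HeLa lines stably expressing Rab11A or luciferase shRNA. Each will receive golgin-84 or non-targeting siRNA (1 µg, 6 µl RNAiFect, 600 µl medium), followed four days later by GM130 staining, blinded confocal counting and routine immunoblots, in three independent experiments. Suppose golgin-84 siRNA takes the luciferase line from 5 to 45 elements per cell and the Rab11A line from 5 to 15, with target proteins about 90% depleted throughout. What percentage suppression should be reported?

Let's put the four numbers on the board. The luciferase line goes from 5 to 45, so golgin-84 depletion adds 40 elements. The Rab11A line goes from 5 to 15, adding 10. We want to compare those increases, because the five starting elements aren't induced fragmentation. Comparing 15 directly with 45 gives 67%, which describes the reduction in total count.

Now we ask whether the second line simply received a weaker insult. A stable hairpin can compete with siRNA for the silencing machinery, and lines can differ in transfectability. To remove three quarters of the response, we would need substantially more golgin-84 left in the Rab11A line. But both lines carry a hairpin and both show about 90% depletion, so that explanation has little support.

We should also consider the counting. Confocal imaging merges closely packed fragments, so tighter clustering could lower the count. It would have to hide about 30 of 45 elements to account for the whole effect, which should leave a conspicuously different GM130 pattern. The identical baselines give us no hint that Rab11A loss compacts the Golgi by itself, so we can reasonably take the counts as measuring resolvable fragmentation.

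That gives us 100 × (1 − 10/40), so we report 75% suppression of the golgin-84 siRNA-induced increase in Golgi elements per cell. We calculate it within each experiment and give the mean and spread alongside the raw counts. Since some Rab11A remains, we shouldn't treat the remaining 25% as proven to be Rab11A-independent.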